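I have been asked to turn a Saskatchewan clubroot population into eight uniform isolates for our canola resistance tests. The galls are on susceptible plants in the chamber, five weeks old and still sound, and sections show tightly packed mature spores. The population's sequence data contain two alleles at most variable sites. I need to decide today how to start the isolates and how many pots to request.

My instinct is to pick single spores, but most would never infect. One whole host cell sounds too diverse, yet its thousands of spores usually establish a nearly pure isolate. I will digest the galls, pick intact single cells, wash off loose spores, and release each cell's contents onto its own pot of susceptible seedlings. Twelve pots should allow for losses. The evidence is narrow and some isolates stay mixed, so I will sequence each to at least 40× and test resistance only with those showing about 1% mixed SNPs or less.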